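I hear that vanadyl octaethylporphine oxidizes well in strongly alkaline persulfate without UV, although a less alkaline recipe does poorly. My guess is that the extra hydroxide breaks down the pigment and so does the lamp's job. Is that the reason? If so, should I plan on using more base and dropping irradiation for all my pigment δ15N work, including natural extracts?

The effect is real: 0.05 M persulfate in 0.5 M NaOH takes nearly all the nitrogen in that pure porphyrin to nitrate without UV. Extra base might explain the contrast with the reported low yield, but that has not been shown. A smaller load or thinner dried film could instead have exposed more of the poorly soluble pigment to the reagent.

Plan around a direct test, because success with one pure compound does not establish complete conversion of extracts, other pigments or heavy organic loads. Split each material at the amount you normally digest, and give half the aliquots 6 h of UV in dichloromethane. Dry both groups under high-purity N2 and oxidize them side by side, using 1.35 g recrystallized K2S2O8 plus 2.0 g NaOH per 100 mL. Try 55 min at 120°C first. Correct each group with its own blanks, then compare nitrate yield and δ15N.

Wherever both match as closely as you need, save the six hours and the solvent blank. Keep irradiating your extracts and other pigments until each passes.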